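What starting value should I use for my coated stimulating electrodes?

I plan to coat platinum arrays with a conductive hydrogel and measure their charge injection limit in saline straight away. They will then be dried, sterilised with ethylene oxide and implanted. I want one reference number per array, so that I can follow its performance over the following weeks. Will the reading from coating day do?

**Best answer**

Take your reference after the arrays have been sterilised and fully rehydrated. These coatings have a lower charge injection limit after drying and ethylene oxide treatment. The coating-day number can therefore overstate safe charge, and it makes a loss from processing look like a loss from implantation. Checking charge storage capacity won't warn you, because that initially looks unchanged.

1. Soak the new arrays in buffered saline for 24 hours. Record impedance, storage capacity and the injection limit.
2. To find the limit, deliver charge-balanced biphasic pulses at a fixed width, say 100 microseconds per phase. Take the voltage at the end of the cathodic phase and subtract the access voltage. Increase the current until the remaining polarisation is −0.6 V against Ag/AgCl.
3. Multiply that current by the phase width and divide by the site's geometric area.
4. Dry the arrays for at least 24 hours, sterilise them and let them aerate.
5. Soak them for another 24 hours and repeat every measurement with identical settings. This is the session that matters most.
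6. Average the sites on each array, then divide the later mean by the earlier one to see what fraction survived processing.

The drop is established for PEDOT/PVA-taurine on platinum rings, tested in saline at 100 microseconds. Its size has to come from your own arrays, and if you use another hydrogel, step 6 tells you whether yours is affected.

Once the arrays are implanted, check polarisation again, since a saline value doesn't establish what is safe in tissue. Only compare readings taken at the same pulse width.

Keep the coating-day number in your fabrication records, and track each implant from its value in step 5.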